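A well of protein delivery particles can glow in an assay for a tag that they don't even carry. Possibly their own proteins weakly activate the detection enzyme. If your blank is buffer, you count that light as tagged cargo, and for scarce cargo it may be your whole reading.

Now picture acid and base trickling into opposite sides of a shallow dish, switching a surfactant on and off. Two vortices appear, apparently driven by the surfactant. But they also form when you leave out its ingredients, possibly through buoyancy. In both cases, the means of delivery produces something that we attribute to the thing delivered.

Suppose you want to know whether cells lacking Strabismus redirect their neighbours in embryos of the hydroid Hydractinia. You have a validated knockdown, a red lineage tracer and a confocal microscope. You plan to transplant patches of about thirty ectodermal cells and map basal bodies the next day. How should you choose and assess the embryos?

Your knockdown also arrives in a carrier, and carriers can have effects of their own. The transplant corresponds to the particle or the feed, and turned neighbours to the glow or the vortices. You could end up giving Strabismus an influence that belongs to poor healing.

In a relative, Clytia, an incompletely integrated graft can act as an aboral pole and reorient distant cells with no candidate knockdown, probably through strain or altered adhesion. In Hydractinia that's a suspicion, which you should test with plenty of otherwise identical control grafts.

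You can't simply subtract this background, though, because only some grafts produce it. Stain cortical actin, mount without compression, and examine every patch in three dimensions before viewing basal bodies. Set apart those that protrude, form rosettes or are ringed by elongated cells, and report their frequency per treatment. Around the rest, look for Clytia's knockdown pattern: aboral neighbours reversed, oral and lateral ones normal. And graft far from the oral Wnt3 source, since in Clytia its proximity hides that reversal.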